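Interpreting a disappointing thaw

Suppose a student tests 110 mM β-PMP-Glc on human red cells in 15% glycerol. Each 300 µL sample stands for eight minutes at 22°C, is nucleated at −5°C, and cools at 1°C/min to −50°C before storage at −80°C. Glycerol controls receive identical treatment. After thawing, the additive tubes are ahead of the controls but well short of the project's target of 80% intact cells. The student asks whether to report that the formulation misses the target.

Poor recovery with this glucoside can be misleading when cells are kept on ice after mixing or frozen immediately, since either practice can make it harmful. Halving the concentration can do the same. These samples, however, had the full dose and eight minutes at room temperature, within the recommended 5–10 minutes. The ordinary reading therefore holds, and only about half the cells should be expected to survive even with good handling. The student should report the gain over the controls, with its uncertainty, and conclude that the formulation falls short.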